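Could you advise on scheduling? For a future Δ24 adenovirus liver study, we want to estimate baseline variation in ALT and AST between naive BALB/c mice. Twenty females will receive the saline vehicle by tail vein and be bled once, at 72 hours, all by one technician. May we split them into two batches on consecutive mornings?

Differences in handling are what people usually fear with batches, but you have the same person doing both.

The single late bleed made me pause, since one observation can overlook a short-lived injury. In mice given Δ24 virus, enzymes can climb at about 12 hours, probably from capsids killing Kupffer cells, or at 48–72 hours, in association with viral gene expression. Experience differs across labs, so the eventual virus study should check both times, with its own vehicle controls.

Those two rises require capsids and viral genes, though, and these twenty mice receive only saline. There is no viral injury for your schedule to miss, and one sample each will give the spread that you want.

Go ahead with two batches of ten. Assign the mice at random, bleed each batch at its own 72-hour mark, process the sera alike, and include batch when estimating the variance.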